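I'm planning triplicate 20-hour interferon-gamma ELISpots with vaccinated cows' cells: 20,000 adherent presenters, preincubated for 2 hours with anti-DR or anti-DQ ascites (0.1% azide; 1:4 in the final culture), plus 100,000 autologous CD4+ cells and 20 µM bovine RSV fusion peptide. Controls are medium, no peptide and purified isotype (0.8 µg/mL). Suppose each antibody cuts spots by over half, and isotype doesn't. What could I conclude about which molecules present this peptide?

Let's imagine we report that both DR and DQ present this peptide, and it turns out to be wrong. Medium and no-peptide wells were quiet, and the isotype wells responded normally. What went into the blocked wells that none of those controls received?

We can start with the preservative. Ascites containing 0.1% azide, diluted 1:4, leaves 0.025% in the culture. That is 0.25 g/L, and dividing by 65 g/mol gives about 3.8 mM. Azide inhibits cytochrome oxidase well below that concentration, and here it stays with both presenters and T cells for 20 hours, while they need energy to activate and to make and secrete interferon-gamma. Glycolysis may sustain some response, but losing over half the spots is entirely plausible. Both antibodies would appear to block, whatever their specificity, and the cells could still look viable.

Next we have the fluid itself. A quarter of each culture is crude mouse ascites, with its cytokines, lipids and other proteins, which could add further suppression. Does our isotype cover any of this? Ascites typically contains roughly 1–10 mg/mL antibody, giving 250–2,500 µg/mL in the well, against 0.8 µg/mL of purified control. The control therefore has hundreds to thousands of times less antibody, no ascites and at most a trace of azide. Its lack of effect tells us very little.

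So we couldn't assign presentation to DR, DQ or both. Dual presentation is possible in cattle, but shared nonspecific suppression, chiefly from azide, is the likeliest reason for both reagents inhibiting. We should use purified, azide-free antibodies, titrated over roughly 1–20 µg/mL against equal concentrations of isotype. We should also include 0.025% azide alone and check that the antibodies spare a class II-independent response, such as that to PMA and ionomycin. Selective blocking under those conditions would support an assignment, which presenters expressing single DR or DQ molecules could confirm.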